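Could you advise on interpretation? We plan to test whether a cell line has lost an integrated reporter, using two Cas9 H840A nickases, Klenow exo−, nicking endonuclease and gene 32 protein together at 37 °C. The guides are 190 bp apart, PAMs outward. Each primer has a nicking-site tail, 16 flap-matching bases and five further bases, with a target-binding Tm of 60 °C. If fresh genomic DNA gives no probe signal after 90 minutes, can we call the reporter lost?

Your Tm assumes that the whole binding site is available, yet in the second round that site must be made by a polymerase heading into a protein-covered stretch. If the protein stays, synthesis ends at its edge. The pairing you calculated can then be far stronger than the pairing you get.

Here Klenow apparently cannot dislodge the opposite Cas9, so first-round strands lack the sequence for the other primer's 16 flap-matching bases. Only five bases can pair, and gene 32 protein destabilises them further. Linear copying could begin without ever becoming exponential. A blank is therefore what I'd expect even with the reporter intact, and you might discard a good line.

Before interpreting a negative, redesign both primers so that the 3′ overhang beyond protospacer position 1, the end farthest from the PAM, has a nearest-neighbor Tm above 50 °C on its own. This empirical threshold usually takes 15–25 bases. Leave the flap segments alone, since their Tm matters little. Use 50 nM of each primer and 8 µM gene 32 protein for genomic DNA, and count a blank as evidence of loss only when an equal amount of known reporter-positive DNA, prepared alongside it, gives a signal.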